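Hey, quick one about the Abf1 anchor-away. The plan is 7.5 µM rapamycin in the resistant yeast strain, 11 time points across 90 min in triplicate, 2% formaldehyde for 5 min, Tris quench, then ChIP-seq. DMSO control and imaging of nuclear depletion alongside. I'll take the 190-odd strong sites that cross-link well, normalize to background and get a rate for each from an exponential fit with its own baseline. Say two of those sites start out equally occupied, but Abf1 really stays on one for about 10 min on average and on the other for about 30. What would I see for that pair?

The main thing between your curves and the true residence times is how quickly free Abf1 disappears. Rapamycin has to enter, and the anchor has to export the protein, so sites can refill early on. That adds a shoulder which a single exponential misses. Erasing a 10 versus 30 min difference would take depletion slow enough to govern both curves, meaning tens of minutes. With this generous dose, a shorter lag is likelier, and your imaging will show its scale. Because the sites start equally occupied, rebinding shouldn't reverse their order.

Formaldehyde also does more than take a snapshot, since it captures binding over a window and can trap new arrivals. But that blurs things by a few minutes at most, similarly for both sites, and Tris stops it efficiently. Constant differences in cross-linking efficiency change the amplitude without changing the rate. The resistant background removes rapamycin's TOR response, and your vehicle control covers the DMSO.

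So you should see two clearly separated decays, with the 10 min site emptying first. With instant depletion, it would retain about 37% of its above-baseline signal at 10 min and 5% at 30 min, while the other would retain 72% and 37%, reaching 5% at 90 min. Allowing for the lag, I'd roughly expect fitted lifetimes of 15 and 35–40 min, a ratio somewhat under threefold. The slower fit will be less precise because it barely reaches its baseline. Report them as apparent residence times, and trust the ranking.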